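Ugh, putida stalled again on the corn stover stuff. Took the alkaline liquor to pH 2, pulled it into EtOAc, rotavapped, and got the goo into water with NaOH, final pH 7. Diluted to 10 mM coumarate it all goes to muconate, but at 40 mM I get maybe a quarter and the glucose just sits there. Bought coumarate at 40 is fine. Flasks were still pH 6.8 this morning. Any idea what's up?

Most likely something is coming through the extraction with your coumarate and becomes toxic at the higher dose. Unused glucose suggests general inhibition, and your controls clear coumarate itself and pH. At pH 2 other acids extract too, and each takes NaOH, so you feed both those acids and extra sodium. My first suspect is acetate, since stover releases plenty and EtOAc trapped in the goo gives more, plus ethanol, with NaOH. Next come other phenolics and lignin fragments.

Work out the moles of NaOH you used per mole of coumarate. Pure acid needs about one, so well above that means extra acids. Measure acetate and conductivity, then run bought coumarate at 40 mM with matching sodium acetate, with NaCl matching total sodium, and alone. If neither addition stalls it, suspect the other aromatics. Check the stalled broth for protocatechuate or catechol too, as catechol buildup would add to the toxicity.

For the next prep, try extracting near pH 5.5, which should leave stronger acids behind, then back-extracting repeatedly into plain water and concentrating. Assay both layers on a small portion first, since coumarate may favor the solvent. Alternatively, dissolve the goo in a little dilute base, acidify to pH 2, chill overnight, filter and wash with cold water. Coumaric acid precipitates while acetate and salts wash away. Either way, recheck the NaOH ratio. If it's still dark or inhibitory, recrystallize from hot aqueous ethanol with a little activated carbon, then reassay, because carbon takes some coumarate too.

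To use the batch you have, grow the cells on glucose first and add 10 mM portions as each disappears. Salt and inhibitors may still accumulate, but a dense culture copes much better.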